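# Check blood vessels when mapping a Cre driver

Before using an inducible Cre driver to delete a new combination of tumor suppressors, look for rare recombination outside its expected lineages. One GFAP-CreER mouse line, on a mainly FVB/NJ background, is active in rare endothelial cells of the skin. Deleting Pten, Trp53 and Ptpn12 with it at four to six weeks gives angiosarcoma, mostly cutaneous, in nearly all mice. Deleting only Pten and Trp53 gives no cutaneous vascular lesions. Relying on that cross, or staining only for expected lineages, could leave the endothelial activity unrecognized.

## Why it happens

An earlier cross can mislead because the gene combination decides whether angiosarcoma appears. Here the tumors arise because the driver reaches endothelium, where the triple deletion is sufficient to produce them. Sparse expression therefore does not rule out a lineage as a tumor source.

## What to do

1. Induce reporter mice with your planned regimen, alongside uninduced and Cre-negative controls.
2. Co-stain for the endothelial marker CD31, and include skin even if your target is the brain. A working setup is Rosa-tdTomato, 12 µm frozen sections and anti-CD31 at 1:100 with tyramide amplification.
3. Find CD31-positive vessels first, then search them for reporter. Use confocal stacks to distinguish labeled endothelium from adjacent cells.
4. Count across several sites and mice. Finding no labeling among N endothelial cells gives a 95% upper bound of roughly 3/N, or 0.1% for 3,000 cells, assuming independent labeling. This is a detection limit for those sites and that regimen, not a safety threshold.

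Endothelial labeling that is absent from Cre-negative mice means the driver reaches that lineage, which shows a risk without predicting tumors. If uninduced mice also show it, the driver recombines there even without tamoxifen.

## How far it reaches

Don't assume that this activity carries over to other GFAP lines, backgrounds or induction ages. Check first in your own system. Look beyond skin too, as this line occasionally gives angiosarcoma in the mediastinum.

## When the usual approach is right

Glial markers are enough when you only need the fraction of astrocytes that recombine. This line also gives Pten/Trp53 gliomas without vascular skin tumors, although other subcutaneous tumors do develop.

## The decision

Before committing to a new gene combination, co-stain for CD31 and search the vessels. If even a few endothelial cells recombine, treat them as a possible tumor source. Watch for dark skin lesions, which are easy to see on albino mice, and check for internal tumors at necropsy.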